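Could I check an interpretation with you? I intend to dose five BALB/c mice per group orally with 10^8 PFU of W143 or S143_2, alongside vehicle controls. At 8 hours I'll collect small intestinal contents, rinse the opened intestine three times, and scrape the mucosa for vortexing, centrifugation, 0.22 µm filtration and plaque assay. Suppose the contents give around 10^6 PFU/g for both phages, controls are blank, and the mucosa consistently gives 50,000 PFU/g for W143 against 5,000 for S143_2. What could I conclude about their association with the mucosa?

A plaque assay responds to infectious particles that leave the scraping, stay in the supernatant and pass the filter. The mucosal count could therefore include both phage retained in mucus and phage in leftover luminal fluid.

If neither phage associated with the mucosa, both counts would reflect that leftover material. With equal luminal titres and identical rinsing, they should then be similar. The mucosa-to-contents ratios are instead 5% for W143 and 0.5% for S143_2. Carry-over could account for the lower figure, but explaining the higher one would require about ten times more residue in the W143 mice, consistently, after three rinses. That is unlikely.

Processing could also hide signal, because phage attached to mucus or cells can be pelleted or caught on the filter. To erase the difference, S143_2 would have to be recovered ten times less efficiently than W143, and to reverse it the bias would need to be greater still. Some loss is likely, making both counts underestimates, but such a large selective loss is less plausible after vortexing, particularly when the contents yield similar titres. Spiking each phage into blank scrapings would put a number on it.

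Replication on resident bacteria could add plaques, and blank vehicle controls do not exclude this. However, the matching luminal titres give no sign that W143 is amplifying more, so the advantage would have to be confined to the mucosa. Nothing here points to that.

The reasonable conclusion is that W143 associates more with the small intestinal mucosa at 8 hours, giving about tenfold more recoverable infectious phage at comparable luminal levels. This is consistent with better mucosal retention, although it does not identify mucin or epithelium as the binding partner. The S143_2 count may be partly or wholly background, so it does not by itself establish adhesion.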